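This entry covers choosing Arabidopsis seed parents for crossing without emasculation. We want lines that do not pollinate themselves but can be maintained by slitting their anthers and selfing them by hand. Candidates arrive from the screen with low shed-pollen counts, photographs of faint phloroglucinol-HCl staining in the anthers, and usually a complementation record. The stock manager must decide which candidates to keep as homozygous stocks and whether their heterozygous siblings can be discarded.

Keep the heterozygotes until you have seen functional pollen held inside closed anthers. Maintenance by slitting depends on there being good grains to free, and faint staining cannot establish that. Phloroglucinol mostly detects coniferaldehyde residues, so an anther can be virtually unstained while retaining lignin autofluorescence, opening normally and containing mainly dead pollen. Complementation of both traits does not show that one causes the other.

Run each check alongside wild type with at least three biological replicates. Give priority to steps 1 and 2.

1. Section buds and fresh flowers across stages 11 to 13, and apply toluidine blue. The septum normally opens at stage 12 and the stomium at stage 13. Record contents at every stage, because a full anther at stage 11 may lose its pollen later.
2. Treat intact anthers with Alexander stain, because shed counts miss whatever remains inside. Purple grains have cytoplasm. Green, flattened walls mark abortion, which slitting cannot remedy.
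3. Examine recovered grains with DAPI and germinate them in vitro. Purple colour alone does not guarantee function, so look for three nuclei and pollen tubes.
4. Record endothecium autofluorescence in cleared anthers, using 405 nm excitation, 420–530 nm detection and matched confocal settings. This gives an independent view of lignin. A weak signal supports reduced deposition, while a normal signal suggests a compositional change that needs chemical confirmation.
5. Apply wild-type pollen to mutant pistils, because a seed parent must be female-fertile. Also cross heterozygotes with wild type in both directions. Heterozygous progeny below 50% indicate a gametophytic effect.

Record failed dehiscence only for anthers that stay closed or open late with pollen inside, and confirm that hand selfing works before discarding siblings. Record normal opening with collapsed grains as pollen abortion, list the staining separately, and maintain that line through heterozygotes. How often pale candidates fall into this second class is unknown, so check every one.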